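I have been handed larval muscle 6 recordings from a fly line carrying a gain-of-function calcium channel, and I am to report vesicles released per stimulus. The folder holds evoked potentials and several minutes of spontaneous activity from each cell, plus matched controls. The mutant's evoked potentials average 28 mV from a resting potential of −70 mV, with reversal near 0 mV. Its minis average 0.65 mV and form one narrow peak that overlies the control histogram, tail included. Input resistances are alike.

Can I treat one mini as one vesicle? At hyperexcitable terminals, minis can be inflated, probably by multivesicular release, even in tetrodotoxin. If these were enlarged, I would lower calcium until most stimuli failed and take quantal size from the first evoked peak. But they match the controls in both size and distribution, so there is no inflation to remove. I will use the mean mini as usual. Correcting for nonlinear summation with a 70 mV driving force gives 28/[0.65 × (1 − 28/70)], or about 72 vesicles per stimulus.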